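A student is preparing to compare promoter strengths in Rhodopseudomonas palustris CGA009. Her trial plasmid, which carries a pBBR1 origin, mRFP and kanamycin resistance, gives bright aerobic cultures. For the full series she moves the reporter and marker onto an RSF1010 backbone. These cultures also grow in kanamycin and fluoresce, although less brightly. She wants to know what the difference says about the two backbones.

Question 1. Can she conclude that RSF1010 is inherently a low-copy origin here?

Answer: No. A minority of plasmid-bearing cells can supply the signal in a growing culture. Kanamycin suits pBBR1-mRFP, but changing the origin to RSF1010, or the cargo to lacZ, can push the average below one plasmid per chromosome. With gentamicin, RSF1010-mRFP can reach tens of copies.

Question 2. Which measurements would show whether her selection works?

Answer: She should record how soon each antibiotic halts wild type under assay conditions, then allow ten days for recovery on drug-free plates. Good selection acts quickly and permanently. Above all, she needs qPCR on mid-exponential total DNA from her actual RSF1010 strain, using standard curves with 90–110% efficiency. Marker copies divided by chromosomal dxs copies should be at least one.

Question 3. What should she change if the ratio is lower?

Answer: She should adopt the default for this strain, a gentamicin marker with 300 µg/mL selection, and measure again. Extra kanamycin costs growth and has no established benefit. Its slow killing is a plausible, though unproven, explanation for the loss.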